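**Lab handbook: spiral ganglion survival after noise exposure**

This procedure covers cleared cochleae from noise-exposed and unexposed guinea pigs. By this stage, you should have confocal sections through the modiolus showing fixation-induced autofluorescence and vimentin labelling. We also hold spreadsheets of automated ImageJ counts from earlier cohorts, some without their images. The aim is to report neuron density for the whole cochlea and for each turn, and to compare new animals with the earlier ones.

1. **Identify your version of the ITCN counting plug-in.** The one from UC Santa Barbara's Center for Bio-Image Informatics has a threshold field. The one on the official ImageJ website reportedly does not, and you should assume 0.0 whenever the field is missing. At 0.0, counts run about 1.6-fold above manual counts, probably because weak peaks pass as neurons. Entering accurate cell dimensions is therefore not enough.

2. **Select threshold 0.1 in the Santa Barbara version.** This is the decisive setting for approaching a human count.

3. **Enter the cell dimensions.** With a 10× objective, begin with a diameter of 17 µm and a minimum distance of 8.5 pixels. Adjust for your pixel size, since image scales differ.

4. **Outline Rosenthal's canal and count.** Take about five mid-modiolar sections per region so that no single section dominates. In any implanted ears, reject sections obscured by electrode shadow.

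5. **Convert to density.** Use 10,000 × count / area in µm². Unimplanted controls should lie near 20 neurons per 10,000 µm², so revisit the threshold if their mean exceeds 30.

6. **Establish how the earlier cohorts were counted.** Otherwise, a software difference could look like noise damage. Reprocess anything counted at 0.0. Where images are lost, use count at 0.1 ≈ 0.63 × count at 0.0, so that 1,000 detections become about 630 neurons. Densities scale identically. Do not trust this for single sections or apply it to counts made at 0.1.

7. **Calibrate against blind hand counts.** Sample identical areas from every turn, and divide the manual total by the automated total. Prefer this factor, because support for 0.63 is narrow. Recalibrate whenever the stain, species, optics or software release changes.

8. **Give each turn its own factor for regional comparisons.** Overcounting can be greater in middle turns, which could mask local loss.

9. **Report the source, threshold and any correction.** The name ITCN alone does not tell readers whether counts are comparable.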